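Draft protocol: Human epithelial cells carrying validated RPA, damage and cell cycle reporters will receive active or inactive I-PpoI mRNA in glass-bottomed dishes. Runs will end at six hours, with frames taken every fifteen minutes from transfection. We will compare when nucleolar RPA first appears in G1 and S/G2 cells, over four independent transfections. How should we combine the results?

Comments: A six-hour experiment on a triggered response raises the possibility that a slower group will draw level unnoticed. After I-PpoI cuts ribosomal DNA, resection occurs mainly in S/G2 for two hours, then in G1 as well from about four, possibly because cutting continues. A final snapshot can therefore conceal the dependence on stage.

For that to happen, however, the early hours must go unobserved. Here every cell is followed throughout and scored by onset, so a late G1 response is recorded as late. The ordinary analysis will serve, with no added samples.

1. Set the RPA threshold from the inactive control.
2. Plot cumulative onset among damaged cells for each stage, treating those still negative at the end as censored.
3. Compare stages within each transfection, and summarise across the four as independent replicates.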